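**Incomplete inactivation**

A cell biologist would naturally assume that mouse fibroblasts immortalised with large T, an inhibitor of the damage regulator p53, cannot mount a p53 response. Under heavy, prolonged DNA damage they nevertheless switch on its targets, probably because strong signalling rouses enough of the protein.

A movement scientist may equally assume that volunteers stop compensating deliberately for a rotated cursor when asked. Some of the strategy probably carries on, inflating estimates of unconscious learning. The mechanisms are unrelated, but both investigators mistake suppression for absence.

**Worked case**

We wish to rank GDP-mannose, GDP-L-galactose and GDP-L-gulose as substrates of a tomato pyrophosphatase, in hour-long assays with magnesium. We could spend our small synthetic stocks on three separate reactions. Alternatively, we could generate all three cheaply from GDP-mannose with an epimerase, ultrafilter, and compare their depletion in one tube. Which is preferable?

The cheaper route counts on a treatment having eliminated an activity. Whatever such a treatment misses keeps working, and its effects are booked to the process under study. Filtration takes the place of the inhibitor or the instruction, and epimerase that of p53 or deliberate aiming. If some remains, rejected isomers will flow into the preferred one, and all three may seem good substrates.

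Use the separate stocks, which provide true absence. Ultrafiltration can leave enough epimerase to sustain interconversion, to judge from the behaviour of one system, so depletion curves from untested filtrate cannot give a ranking. Measure early formation of each sugar phosphate, and match it to substrate loss against a control without pyrophosphatase. If the stocks run out, use the mixture only after fresh GDP-mannose added to the filtrate stays unepimerised for the whole hour, and still identify the product from each isomer.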